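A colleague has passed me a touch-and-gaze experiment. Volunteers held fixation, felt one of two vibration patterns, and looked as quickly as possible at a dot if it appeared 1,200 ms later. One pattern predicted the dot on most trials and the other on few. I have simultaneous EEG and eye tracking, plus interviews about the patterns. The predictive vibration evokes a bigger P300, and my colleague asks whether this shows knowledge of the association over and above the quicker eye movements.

Knowing what a vibration means doesn't guarantee using it every time. If the P300 grows mainly when someone gets ready to look, the average difference reflects how often they prepare. The decisive work is to vary cue and speed separately.

1. I'll attach saccade latency to every cue followed by a correctly detected dot. Early and late phases stay apart, as do people who could and couldn't report the association.

2. I'll extract mean parieto-occipital amplitude at 300–600 ms, and the central contingent negative variation at 600–900 ms as a preparation marker. Both end before the dot.

3. For each low-probability trial, I'll find unused high-probability trials from that person with latencies within 5 ms and choose the closest in time. The matched effect is mean(high − low). I'll redo this at 10 and 15 ms.

4. I'll divide each person's high-probability trials into latency thirds and pair the fastest with the slowest. The speed effect is mean(fast − slow).

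5. I'll set both beside the unmatched difference, with confidence intervals grouped by participant, and examine other times and electrodes with cluster-based permutation tests.

6. I'll inspect leftover latency imbalance and who supplies the pairs, since matching favours people who ignore cues and needs overlapping distributions. If I pair across people, I'll rerun without those pairs. Scarce low-probability dots may make individual scores unreliable.

7. I'll look for a speed effect in unaware volunteers, which would point towards general alertness.

Should the matched effect vanish while the speed effect mirrors the original, I'll tell my colleague that the P300 reflects cue use and that knowledge needs the interviews or a forced-choice test. Persistence at every tolerance would support cue sensitivity beyond speed. Sorting by latency can't prove causation, and I could miss a small knowledge signal. The evidence is limited and varies across labs, so these recordings must supply their own check.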